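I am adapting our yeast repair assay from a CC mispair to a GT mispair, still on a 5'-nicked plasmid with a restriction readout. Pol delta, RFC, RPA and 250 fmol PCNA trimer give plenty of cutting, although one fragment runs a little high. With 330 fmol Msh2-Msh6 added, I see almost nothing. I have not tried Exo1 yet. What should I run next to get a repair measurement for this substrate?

Add Exo1 next, keeping Msh2-Msh6, and expect both normal-sized fragments to appear. Your high band suggests a flap left by Pol delta strand displacement. Msh2-Msh6 in slight excess over PCNA, as yours is, nearly shuts this down through its PCNA interaction, with no need for mispair binding.

Measure recovery against that almost empty lane, since subtracting the polymerase-only yield would undercount repair. Include an Exo1 lane without Msh2-Msh6 too. The ratio is established only for CC, so confirm on GT that raising PCNA above Msh2-Msh6 restores product without nuclease.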